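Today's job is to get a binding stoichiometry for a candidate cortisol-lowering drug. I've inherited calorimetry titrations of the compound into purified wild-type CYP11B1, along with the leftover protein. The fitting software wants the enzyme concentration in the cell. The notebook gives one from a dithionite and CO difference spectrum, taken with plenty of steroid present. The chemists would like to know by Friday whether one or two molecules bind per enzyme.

The stoichiometry depends directly on that concentration, and I expect it to be low. Steroid or no steroid, dithionite leaves some CYP11B1 unreduced and invisible to CO. Missing half would make one site look like two. There is no established correction, so I'll remeasure the leftovers at about 1 µM in 1 cm cells.

One sample gets 400 µM 11-deoxycorticosterone and no reductant. If its peak shifts cleanly to about 392 nm and more steroid does nothing, stock µM is A393 × dilution / 0.096.

Another gets 5 mM Cymal-5 as the substitute for steroid, since that allows complete conversion. I'll add fresh dithionite, scan, bubble CO and wait for the 448 nm maximum. I need the absolute trace to rule out leftover 392 nm material and P420. Subtracting the pre-CO scan then gives stock µM as (ΔA450 − ΔA490) × dilution / 0.091.

Should conversion fall short, I'll fit with the ferric estimate, noting that its coefficient is generic and it may include inactive heme. Cymal-5 stays out of any new titrations because it might compete for the site.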